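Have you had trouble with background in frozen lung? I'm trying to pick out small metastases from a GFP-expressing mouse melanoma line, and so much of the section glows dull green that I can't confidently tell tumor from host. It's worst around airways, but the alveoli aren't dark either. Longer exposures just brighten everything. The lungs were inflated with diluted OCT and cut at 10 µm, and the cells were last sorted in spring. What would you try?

My best bet is normal lung autofluorescence combined with a weak GFP signal, and I'd stain with anti-GFP and a far-red secondary such as Alexa Fluor 647. Lung is much darker there, whereas longer green exposures can't improve the contrast.

There are three likely contributors:

- Elastin and collagen glow green, especially around airways but also in alveolar walls. A narrow GFP bandpass filter helps, as does photographing the empty red channel, since background usually appears in both.
- If the lungs were frozen unfixed, soluble GFP leaks out when sections thaw or get wet. Put remaining slides straight into 4% PFA for 10 minutes, without a rinse. Next time, inflate with PFA, fix for 4 to 6 hours at 4°C, and sink in 30% sucrose before embedding. Antibody can't recover protein that has washed away.
- The line may have lost expression since spring. Check it by flow against parental cells, and re-sort or thaw an early vial if there is a substantial negative population. Expression can also be lost in vivo, particularly in immunocompetent hosts.

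The quickest way to separate these is to image a tumor-free lung and a section with an obvious metastasis at identical settings. The same glow in the control confirms autofluorescence. A haze around the tumor suggests leakage, while tumor that stays negative after prompt fixation and staining suggests lost expression, though fixing before freezing is the firmer test.

For staining, block in 5% serum with 0.1% Triton, use chicken or rabbit anti-GFP at about 1:500 to 1:1,000 overnight at 4°C, and include a secondary-only control. Check brightfield too, because heavy melanin can mask fluorescence while revealing the deposit itself.

If GFP remains unreliable, stain for SOX10 or gp100, after confirming that your line expresses it, and compare with an adjacent H&E. SOX10 gives an easily counted nuclear signal, though it also marks Schwann cells in airway nerves.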